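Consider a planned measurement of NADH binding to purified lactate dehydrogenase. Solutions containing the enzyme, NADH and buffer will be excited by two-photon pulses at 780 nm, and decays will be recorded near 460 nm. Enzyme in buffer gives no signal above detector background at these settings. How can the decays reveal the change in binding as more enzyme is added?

Begin with the emitters. An excited population with lifetime τ decays as exp(−t/τ). Free NADH has a lifetime of roughly 0.4 ns, and binding lengthens it. Light from independent populations adds, giving

I(t) = a₁exp(−t/τ₁) + a₂exp(−t/τ₂),

where the first term is fast and the second slow. The instrument records this sum convolved with its own response.

Assigning a₂ to bound NADH requires that nothing else supplies slow light. That assumption is doubtful in keratinocytes, where mean lifetime grows by about half from 725 to 810 nm, likely through keratin fluorescence entering the slow term. Here the enzyme and buffer are dark. NADH is the sole emitter, so the two terms represent its free and bound forms.

At t = 0, each amplitude is proportional to the number of excited molecules in that form, weighted by their emission rate and detection efficiency. The bound amplitude fraction is therefore

f = a₂/(a₁ + a₂),

and the mean lifetime is (1 − f)τ₁ + fτ₂.

Measure the instrument response, obtain τ₁ from NADH alone, and fit each mixture. Keep 780 nm and plot f against enzyme concentration to follow binding.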